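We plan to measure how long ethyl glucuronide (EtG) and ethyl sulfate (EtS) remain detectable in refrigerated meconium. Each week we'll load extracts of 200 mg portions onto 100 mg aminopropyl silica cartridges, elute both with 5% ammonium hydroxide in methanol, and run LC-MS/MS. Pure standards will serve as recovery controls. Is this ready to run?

Your controls contain only analyte, while your samples bring along whatever else that eluent releases. Such passengers can weaken a sensitive measurement without any control showing it. In rapid Nanopore sequencing, for example, extra DNA extract can give a poorer library, reportedly because its buffer inhibits the preparation.

Ammoniacal methanol recovers standards well but releases large interferences from meconium. These probably suppress the signal, so the markers could seem to vanish while still present.

Change the elution before starting. Ammonia in acetonitrile releases EtS while EtG and the impurities stay bound, and dilute acid then removes the impurities without stripping EtG. After loading, wash with methanol and dry the cartridge. Collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Wash with 1 mL of 1% formic acid in methanol and 1 mL of methanol, discard both, and dry again. Collect EtG in 1 mL of 3% formic acid in methanol, and evaporate the two fractions separately.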